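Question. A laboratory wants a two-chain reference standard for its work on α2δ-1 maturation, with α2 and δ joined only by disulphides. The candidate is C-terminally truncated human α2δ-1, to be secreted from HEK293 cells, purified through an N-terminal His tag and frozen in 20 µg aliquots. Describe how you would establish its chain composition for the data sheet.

Model answer. The data sheet will make a claim about covalent structure, and the handiest evidence, a change in gel mobility, is indirect. Migration depends on shape and detergent binding as well as mass, so a band can move without the molecule losing anything.

Here the tempting test is to add DTT and watch for a drop as δ leaves. This construct does drop, from about 200 to 180 kDa, but it does so while mostly uncleaved, for reasons unknown. A largely single-chain protein would be certified as the two-chain standard.

Neither the direction nor the size of that shift establishes processing, so I would ask whether the reduced protein keeps its C-terminus and its mass. I would blot reduced and unreduced samples with a δ-specific antibody, since the N-terminal tag stays with the large band either way. Signal in the reduced main band indicates uncleaved protein. I would also compare MALDI-TOF masses with and without 10 mM DTT, applied overnight at 4 °C before desalting. The two-chain label is justified only if the main species loses both its δ signal and about 11 kDa plus glycans.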